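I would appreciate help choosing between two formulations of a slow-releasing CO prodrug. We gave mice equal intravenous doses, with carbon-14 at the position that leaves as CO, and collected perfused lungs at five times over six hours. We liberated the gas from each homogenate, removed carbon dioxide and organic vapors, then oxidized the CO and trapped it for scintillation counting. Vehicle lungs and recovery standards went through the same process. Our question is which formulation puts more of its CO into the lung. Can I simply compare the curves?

You can. Lung CO becomes a poor guide when the assay reports the total, because the animal's own CO is abundant and variable enough to cover a small contribution from a drug. In that setting, even a useful dose can look like vehicle. Your prodrug releases carbon-14 CO, however, and you count radioactivity. The endogenous pool contributes essentially no counts, so signal above the blank comes from what you injected.

Analyze this as an ordinary distribution experiment.

1. Subtract the vehicle counts, and correct for counting efficiency and recovery.
2. Divide by specific activity and sample mass to obtain drug-derived CO per milligram of lung.
3. Flag samples below the quantification limit, and plot the mean at each time for each formulation.
4. Calculate the area under each curve by the trapezoidal rule.
5. Estimate the ratio of the areas, with a 95% interval from resampling mice within each formulation and time point.

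If that interval excludes one, choose the formulation with the larger area. It gives greater lung exposure over those six hours, which answers your question.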